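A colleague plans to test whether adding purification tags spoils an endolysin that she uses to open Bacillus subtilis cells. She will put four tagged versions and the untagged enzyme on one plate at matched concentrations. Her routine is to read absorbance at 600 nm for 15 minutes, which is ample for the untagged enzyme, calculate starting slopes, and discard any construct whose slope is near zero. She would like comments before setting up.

Matching the concentrations is right, but the discard rule needs changing. It assumes that a slower enzyme starts straight away with a shallower slope, when it could instead start late.

That is how Pal, a pneumococcal endolysin, behaves when its non-catalytic cysteines are changed to serine and no reductant is present. Little happens for at least an hour, then turbidity falls fast, and by three hours at least one such mutant kills about as well as wild type. The wild-type curve offers no hint of this. The same behaviour isn't established for tagged enzymes or Bacillus, so she should test her 15-minute window.

She should add enzyme-free wells, since cells lose turbidity unaided, and leave any flat construct recording beside them for three hours with dose and buffer unchanged. If it eventually drops well below those wells, her routine is missing activity. She should then record through the drop and report lag and maximal rate separately.

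If every construct lyses promptly, she can keep her short run. Any that stays flat should be listed as giving no lysis at that dose in the time watched.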